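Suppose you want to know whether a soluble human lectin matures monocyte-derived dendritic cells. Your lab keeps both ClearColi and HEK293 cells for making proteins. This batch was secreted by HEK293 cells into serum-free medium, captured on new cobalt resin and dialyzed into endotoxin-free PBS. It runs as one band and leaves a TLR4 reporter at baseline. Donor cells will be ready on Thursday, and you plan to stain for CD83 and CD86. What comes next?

Ask which cells made the protein. A ClearColi product can pass a TLR4 test while carrying other bacterial stimulants, probably lipoproteins. That material needs polymyxin B resin, followed by a check on CD14-rich monocytic reporters, since cells with little CD14 may barely respond. Our lectin, however, came from human cells and was purified on new resin. There was no bacterial host to leave those contaminants behind, so the cleanup is unnecessary. Go ahead on Thursday with a dose series, a buffer control and an LPS control, and stain as planned.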